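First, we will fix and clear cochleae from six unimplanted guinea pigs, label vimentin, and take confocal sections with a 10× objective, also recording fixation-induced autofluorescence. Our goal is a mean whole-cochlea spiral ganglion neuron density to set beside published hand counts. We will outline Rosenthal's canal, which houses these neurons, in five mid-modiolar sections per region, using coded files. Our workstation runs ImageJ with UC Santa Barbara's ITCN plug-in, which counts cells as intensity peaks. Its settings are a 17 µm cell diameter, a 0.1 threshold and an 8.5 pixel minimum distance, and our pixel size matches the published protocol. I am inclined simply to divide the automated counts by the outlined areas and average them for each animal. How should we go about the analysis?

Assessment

What will actually make an intensity peak inside Rosenthal's canal? Fixation makes neuronal cell bodies autofluorescent, so they should appear as rounded patches. Vimentin mainly marks satellite cells, Schwann cells and connective tissue. In that channel, or a merged image, a neuron may be a dim centre with a bright rim, which could yield several peaks or none. So the counting belongs on autofluorescence alone.

Does that leave only neurons? The outline also encloses nerve fibres, vessels and any retained blood cells, all of which can fluoresce. The 17 µm diameter favours objects of neuronal size, but a fibre bundle cut across can fit that description, and a permissive threshold can admit background texture. Meanwhile, dim or touching neurons can drop out. Matching the pixel size makes the spacing setting transferable, but it does not match contrast after this staining and clearing. Would averaging rescue that? If the software finds 115 objects per 100 neurons, six animals just give a more precise estimate that is 15% too high. Coding the files cannot remove that bias either.

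Could one neuron appear in two sections? It could if they are close together, but its surrounding area is then counted again too. That reduces independent information without inflating density, and the animal remains the unit of analysis.

What about the area itself? Ten percent linear shrinkage leaves 81% of the area and raises density by about 23%. That limits how closely differently processed tissue should agree, though it would affect hand counting equally. It also means that matching a published value would not prove the software right.

I would count on the autofluorescence channel, but treat the output as provisional, since miscounting is a credible risk whose size I cannot predict. Before averaging, hand count one coded section per region from each animal and compare the marks cell by cell. If false or missed detections shift the density appreciably, correct all the sections manually.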